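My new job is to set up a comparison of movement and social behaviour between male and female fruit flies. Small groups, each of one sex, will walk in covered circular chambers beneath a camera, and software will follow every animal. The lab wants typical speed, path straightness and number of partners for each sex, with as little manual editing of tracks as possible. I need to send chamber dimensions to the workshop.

I will specify 3 mm of internal height for both sexes. A tighter lid might save editing, but dropping to 2 mm disturbs locomotion more in females, so identical chambers could manufacture a sex difference. I cannot assume that 2.5 mm is harmless.

Identity swaps mostly wash out when I average each video's flies into one observation, which I will verify on a few corrected recordings. I will summarise the rim and centre separately because overall means can conceal changes. Even 3 mm is not proven neutral, and a taller pilot would check that.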